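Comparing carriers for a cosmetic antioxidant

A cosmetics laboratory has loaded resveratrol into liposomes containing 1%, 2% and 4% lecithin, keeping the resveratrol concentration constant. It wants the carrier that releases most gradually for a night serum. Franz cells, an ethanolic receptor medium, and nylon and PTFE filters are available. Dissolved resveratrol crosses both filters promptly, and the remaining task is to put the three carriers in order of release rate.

Choose the filter using the liposomes themselves. Two filters that pass dissolved resveratrol equally well can order the carriers differently, because vesicles may associate with one material and imitate gradual release. A wide gap between solution and liposomes is therefore no credential, since the filter may have produced it.

1. Assign all three carriers to both filters, using equal pore sizes and about six cells per combination. The 4% carrier is essential, because interference can be invisible at low lipid content. Add resveratrol solution at the same concentration in the carriers' solvent.

2. Presoak the filters in receptor medium. An hour in 50% ethanol can suffice for hydrophobic PTFE, but aqueous media may not wet it.

3. Sample for about eight hours, replacing each withdrawal. Calculate cumulative release as Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of previous concentrations and A the diffusion area.

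4. Fit the straight portion of Q against the square root of time. The slope gives the rate, and the horizontal intercept, squared, gives the lag.

5. Cut up each used filter, sonicate it in ethanol for 15 minutes and assay the retained resveratrol.

6. For each preparation, calculate the ratio of rates between filters, with a confidence interval. If the ratio shifts with lecithin content beyond replicate scatter, or the order reverses, at least one filter is influencing the comparison.

7. Reject a filter that combines slower release, longer lag and higher retention. Rank the carriers on one that keeps lag and retention low for all three.

No universal cutoffs are established, and the supporting evidence is narrow, so repeat this procedure for each new compound or medium. Assay the receptor for lipid too, since vesicle passage or disruption could inflate a rate. The final order need not predict skin permeation.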